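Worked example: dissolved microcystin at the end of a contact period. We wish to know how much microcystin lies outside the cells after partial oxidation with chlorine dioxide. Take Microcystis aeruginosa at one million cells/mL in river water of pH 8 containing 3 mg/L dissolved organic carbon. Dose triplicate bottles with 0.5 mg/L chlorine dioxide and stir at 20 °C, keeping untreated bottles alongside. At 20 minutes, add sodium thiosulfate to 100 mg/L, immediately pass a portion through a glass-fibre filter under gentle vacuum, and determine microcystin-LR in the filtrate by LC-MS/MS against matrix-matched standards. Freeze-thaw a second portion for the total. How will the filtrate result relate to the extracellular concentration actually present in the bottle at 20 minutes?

Let's ask what could add toxin to the water or remove it between the 20-minute mark and the vial. Chlorine dioxide at 0.5 mg/L is about 7 µM. It damages cells and lets toxin out, but reacts slowly with microcystin-LR itself, and the river's organic matter consumes much of it. Whatever it does before 20 minutes belongs to the quantity we want.

Next we add thiosulfate, at roughly 0.4 to 0.6 mM depending on the hydrate. That is ample to stop the oxidant quickly. Could it do anything else? It adds only 1 to 2 milliosmoles per litre, far too little for osmotic shock, and barely shifts the pH. Sulfur nucleophiles can add to microcystin's dehydroalanine-type residue, but dilute thiosulfate should do so negligibly over this handling time. The remaining chlorite is a poor oxidant at pH 8, and matrix-matched standards containing the quencher account for effects on ionisation.

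Then we reach the filter. Fine glass fibre retains Microcystis cells, which are several micrometres across, and binds little microcystin-LR, which is water-soluble and negatively charged at this pH. Could weakened cells leak or burst there? With a rough total of tens of micrograms per litre, releasing 1% would add a few tenths of a microgram per litre. That could matter for a very low untreated baseline, but little once oxidation has released an appreciable share. Permeabilised cells generally keep their walls at this dose, and gentle vacuum applies little stress. Quenching does not reseal them, but immediate filtration leaves only a short time for further leakage compared with the 20-minute contact.

We should therefore expect the filtrate to match the extracellular microcystin-LR present at 20 minutes closely, within ordinary analytical error, provided we filter promptly as planned and avoid sucking the cells dry. It will probably exceed the untreated value because of real release in the bottle, and subtracting it from the freeze-thaw total estimates what remains cell-associated.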